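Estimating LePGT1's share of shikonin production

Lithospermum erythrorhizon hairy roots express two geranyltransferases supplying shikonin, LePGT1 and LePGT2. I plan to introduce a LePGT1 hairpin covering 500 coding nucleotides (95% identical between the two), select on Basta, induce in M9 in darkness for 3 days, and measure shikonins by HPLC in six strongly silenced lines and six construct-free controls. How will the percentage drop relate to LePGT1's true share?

Let's start with what the root makes from this hairpin. Dicer cuts it into small RNAs of about 21 nucleotides. At 95% identity, we have 25 mismatches in 500 bases, or one every 20. If they fall randomly, the fraction of small RNAs matching LePGT2 perfectly is 0.95 to the power 21, roughly a third. Another third or so carry one mismatch, and many of those will still work.

Could that smaller dose spare LePGT2? We would need silencing to be so weak that a two- or threefold reduction in effective guides mattered greatly. But hairpins usually supply abundant guides, and we are choosing the most strongly silenced lines, where the effect is nearest saturation. We should expect both transcripts to fall substantially.

Now we can put illustrative numbers side by side. Suppose LePGT1 supplies 50% of the flux and we knock it down by 90%. Specific silencing would give a 45% drop. If LePGT2 also falls by 80%, we lose another 40 points, giving 85%. With a true share of only 20%, we would still see 82%. The readout barely distinguishes a minor LePGT1 from a major one.

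Pulling the other way, residual enzyme may have spare capacity, particularly if precursor supply limits flux. That would shrink the drop, and could mask the overestimate if the excess were severalfold. We have no reason to expect the two errors to cancel, though, and strong silencing of both genes removes the backup enzyme too.

So the percentage drop will most likely overstate LePGT1's share, because it reports the combined knockdown of LePGT1 and LePGT2. It would be close only if LePGT2 contributed little anyway. We should target a divergent untranslated region or make a gene-specific knockout, confirm by paralogue-specific qPCR that LePGT2 is unchanged, and compare with empty-vector lines selected on Basta. Even then, we measure dependence on LePGT1, since LePGT2 may take up some of its flux.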